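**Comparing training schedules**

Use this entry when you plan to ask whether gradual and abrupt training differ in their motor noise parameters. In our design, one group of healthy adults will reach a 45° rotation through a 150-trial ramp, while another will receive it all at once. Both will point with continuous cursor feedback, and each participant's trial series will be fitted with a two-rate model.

1. **Fit fast planning variance as s² + κ²(m² + P) in both groups.** The constant s² is shared with the slow state, and κ sets the scaling. Residual variance builds slowly on a ramp and quickly after a step, so constant-noise fits risk presenting that timing difference as a parameter difference.

2. **Calculate the fast state's mean m and variance P from the model and each schedule.** The formula needs values that are not conditioned on observed movements.

3. **Evaluate the likelihood with a generalized Kalman filter.** Putting execution noise in both output and update is workable, though not demonstrably superior. Cross-check against the full output covariance likelihood to catch mistakes.

4. **Overlay predictions on group-mean residual variance and lag-one autocovariance, using 21-trial moving windows.** AIC alone leaves the noise source ambiguous.

5. **Decide at the abrupt onset, where predictions diverge.** Retain constant noise if it matches both traces. Vary execution noise if variance rises but autocovariance falls. If both rise, compare schedules under both fast-state and error scaling of planning noise, as either could be correct.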